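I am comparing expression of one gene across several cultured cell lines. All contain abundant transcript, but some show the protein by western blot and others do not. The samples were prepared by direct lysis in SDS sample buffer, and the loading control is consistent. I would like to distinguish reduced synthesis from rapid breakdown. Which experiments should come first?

Start by testing whether 300 mM NaCl in your sample buffer recovers more protein. Direct lysis can be incomplete even with 4% SDS, and a loading control cannot expose losses specific to your target. With salt, blank lanes may become faint and positive lanes stronger. This is known only qualitatively, for RGC-32, so a paired test must decide your case.

Divide each washed culture, including a known expresser, into two equal pellets. Extract one with added NaCl and one without, matching volume, sonication and heating. Run equal cell equivalents on a single blot and normalize whole bands to your control, avoiding saturation. Given a consistent gain, use salt everywhere and establish specificity by knockdown. Without one, keep your buffer and describe the protein as undetectable by these methods.

Turnover experiments come afterward, since you cannot follow the decay of an invisible band. If protein is measurable but disproportionately low, use the better buffer for a cycloheximide chase and proteasome inhibition, with a short-lived control and cells that remain viable. Stability without accumulation favors reduced synthesis, although it does not prove it.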